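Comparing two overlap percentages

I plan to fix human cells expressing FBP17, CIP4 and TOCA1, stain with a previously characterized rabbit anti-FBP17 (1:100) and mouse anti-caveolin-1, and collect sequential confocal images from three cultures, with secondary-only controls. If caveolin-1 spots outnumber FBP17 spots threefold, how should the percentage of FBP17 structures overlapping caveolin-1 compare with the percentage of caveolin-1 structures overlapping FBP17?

An FBP17 molecule in a living cell moves between the cytosol and curved membrane, assembling transiently at sites that include some caveolae. During transfer from the incubator and washing, it may experience cooling or a change in membrane tension. A strong osmotic shock could flatten caveolae and disperse FBP17 within minutes, but a brief, warm, isotonic rinse followed by prompt fixation should preserve most assemblies. Any loss of shared sites would also affect both percentages, since both describe the same fixed cell.

After permeabilisation, FBP17 meets the antibody alongside its relatives CIP4 and TOCA1, which could conceivably bind it too. They would have to supply a substantial share of the spots to change the biological interpretation, and their mere presence gives little reason to expect that from a characterised antibody. Secondary-only controls do not test this specificity, but cross-reaction would not alter the arithmetic for the stated spot counts.

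Once immobilised, each FBP17 structure beside a caveolin-1 spot contributes one overlap to each tally. With N FBP17 spots, 3N caveolin-1 spots and M pairs, the fractions are M/N and M/3N. A long FBP17 tubule might touch several caveolin-1 spots and narrow the difference, but erasing it would require about three partners per overlapping FBP17 structure. That is unlikely for mostly compact puncta, especially as a caveolar rosette usually appears as one confocal spot.

The percentage of FBP17 structures overlapping caveolin-1 should therefore be about three times the reverse percentage. For example, 60% in the first direction would correspond to about 20% in the second, which cannot exceed about 33% with one-to-one pairing. The asymmetry follows from the relative spot numbers and does not itself measure the strength of association.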